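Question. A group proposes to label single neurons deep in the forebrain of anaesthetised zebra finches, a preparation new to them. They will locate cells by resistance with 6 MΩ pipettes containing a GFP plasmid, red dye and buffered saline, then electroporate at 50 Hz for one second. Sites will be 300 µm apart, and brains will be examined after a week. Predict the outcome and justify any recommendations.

Model answer. The procedure makes a cell permeable while exposing it to a medium formulated for intact cells. Permeabilisation is not selective for the cargo, so the medium's ions can enter too, possibly harming the recipient. Finding a cell requires only that it obstruct the tip, and so can succeed even when every delivery fails.

In this proposal, saline would reach the cytoplasm along with the plasmid. In mouse cortex, saline gives convincing contacts but essentially no expression, perhaps because of its sodium. That explanation is untested, the evidence comes from one laboratory, and similar solutions work in tadpoles. A very poor yield in finches is therefore a suspicion. If it occurred, the group might wrongly decide that their promoter is inactive in birds.

The better starting choice is potassium gluconate internal solution, which does label mouse neurons. It contains 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP. The group should advance only until resistance climbs by 8–10%, and confirm silent neurons by evoking spikes. A pilot alternating the two solutions between logged sites, with the same plasmid batch, should show whether saline is a handicap in this species.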